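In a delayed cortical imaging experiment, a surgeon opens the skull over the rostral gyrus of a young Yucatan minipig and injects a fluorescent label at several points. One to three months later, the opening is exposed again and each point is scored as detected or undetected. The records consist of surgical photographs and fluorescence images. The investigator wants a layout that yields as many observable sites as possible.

The animal is still growing between the two operations. Labels stay with the brain, whereas the opening belongs to a remodeling skull, and detection requires both expression and an unobstructed view.

Let d be a site's initial distance from the lateral rim, and let s be how far that rim advances medially relative to the cortex. The remaining distance is d − s. If the objective needs clearance c, the site can be imaged only when d − s > c.

Spreading injections evenly assumes that s is zero. In these animals, lateral cortex tends to be covered while medial cortex stays exposed, so s is positive and sites with small d disappear first. Therefore, make d large by injecting in the medial half, keeping clear of the medial rim, sagittal sinus and veins. Separate sites from front to back.

When d < s, even a bright site lies under bone. Trace its mapped vessels and extend the opening laterally before scoring it negative.

No value of s is established, and its direction is known only qualitatively. Estimate it by measuring d at both operations.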